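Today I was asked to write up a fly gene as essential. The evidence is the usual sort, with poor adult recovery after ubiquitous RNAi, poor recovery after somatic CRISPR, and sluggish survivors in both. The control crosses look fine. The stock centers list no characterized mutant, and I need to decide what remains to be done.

Flies get sick in many ways, so I could be seeing two different artifacts. I need two sequenced germline nulls, scored in trans at the same temperature, with vials inverted so that immobile adults get counted. If they share the phenotype, I can claim a requirement and seek rescue. If they are normal, I will run each reagent in null and wild-type backgrounds. Protection would fit compensation, while persistent sickness would reveal an artifact. Until then, I will write only that the reagents produced the phenotype.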